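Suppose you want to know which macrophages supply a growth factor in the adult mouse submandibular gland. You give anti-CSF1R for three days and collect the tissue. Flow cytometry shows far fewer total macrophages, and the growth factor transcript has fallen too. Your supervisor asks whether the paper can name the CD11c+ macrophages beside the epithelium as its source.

A total count mostly reports the dominant subset. Yours reflects CD11c+ loss and says little about the rarer CD206+ cells. Both need CSF1R to develop, yet brief blockade can leave CD206+ cells relatively spared or heavily depleted. Laboratories disagree, and nobody has established why. So run your regimen against isotype controls, count each subset per gland, and confirm with IBA1 and CD163 staining. If both fall, you cannot single out either. If CD206+ cells persist, CD11c+ cells become the better candidate, although the survivors may have changed their transcription.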